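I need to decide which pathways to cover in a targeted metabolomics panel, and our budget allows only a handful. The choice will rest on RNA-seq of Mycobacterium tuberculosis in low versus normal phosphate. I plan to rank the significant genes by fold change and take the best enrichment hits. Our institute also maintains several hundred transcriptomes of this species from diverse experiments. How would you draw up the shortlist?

Your ranking would steer the budget toward habitually variable pathways, because genes that vary more across conditions show larger changes.

Estimate each gene's variability from the institute's collection as its standard deviation of log expression, corrected for its mean. Check its Spearman correlation with absolute log2 fold change (LFC) among significant genes. If positive, fit log10|LFC| against log10(variability) by LOESS, separately by direction. Score genes as sign(LFC) × (10^e + 10^m), where e is the residual and m that direction's average fit. Check that the trend disappears, then run and report enrichment under both rankings.

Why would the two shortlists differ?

Fold change partly reflects general variability, so removing that component moves tightly constrained pathways up. That much is known. The large changes being discounted may often be nonspecific, but could be important phosphate responses, and neither ranking is established as more accurate.

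Build the panel from both lists. Keep pathways lost on adjustment eligible, and include gained ones as hypotheses to test independently.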